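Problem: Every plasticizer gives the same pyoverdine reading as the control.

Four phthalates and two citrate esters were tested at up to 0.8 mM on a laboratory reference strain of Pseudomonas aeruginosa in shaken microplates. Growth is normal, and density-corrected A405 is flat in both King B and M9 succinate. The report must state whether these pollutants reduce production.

Repeat the test in well-aerated flasks before reporting no effect. Wells may restrict oxygen, and thus control production, in either medium, hiding even the loss of most of the pigment. Test each plasticizer at 0.8 mM in 5 mL of M9 succinate per 50 mL flask at 180 rpm, alongside matched plates, in biological triplicate. Compare blank-corrected A405 per unit density with each format's own solvent control. Accept the negative only if confidence intervals exclude meaningful changes in both. Evidence for this vessel effect is limited, but plate data alone support only a claim about plates.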